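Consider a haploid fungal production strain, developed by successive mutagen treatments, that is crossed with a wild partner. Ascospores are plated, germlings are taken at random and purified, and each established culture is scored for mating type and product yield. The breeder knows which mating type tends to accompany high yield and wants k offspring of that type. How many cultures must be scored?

Meiosis produces both types equally. Let a and b be the probabilities that wanted and unwanted spores survive to scoring. The wanted fraction is then p = a/(a + b), which is one half only if a = b. Linked rearrangements or harmful mutations can break that equality, however randomly we pick.

Among high producers, the fraction becomes p × P(high | wanted)/P(high), so enrichment alone does not reveal p.

Because n cultures yield np wanted offspring on average, estimate p from 50–100 unselected progeny of this cross, then score k/p plus a sampling margin.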